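Intact-looking muscle, a zebrafish researcher might suppose, is strong muscle. But steroid-treated larvae can look normal while their wasting genes are active, probably because they swim too little to tear anything. Warm them briefly to encourage swimming, and fibres detach. Some differences emerge only when there is little strength in hand.

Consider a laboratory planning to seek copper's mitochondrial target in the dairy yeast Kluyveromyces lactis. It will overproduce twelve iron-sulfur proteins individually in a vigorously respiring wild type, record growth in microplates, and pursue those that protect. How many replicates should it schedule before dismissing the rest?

A vigorous host, like a resting larva, may never approach the limit being tested. If extra protein is redundant, further replicates will only make a misleading negative more precise.

Baker's yeast gives grounds for suspicion. Extra ferredoxin protects BY4741, a strain defective in the respiratory regulator Hap1, from copper, but protection vanishes in W303 or once HAP1 is repaired. That particular defect may not serve in another species.

Schedule a pilot first, testing ferredoxin against empty vector in the wild type and a mildly impaired respiratory mutant, three independent times. Avoid antioxidant mutants, which can cancel or invert protection. Then budget at least three screening runs in a host that shows rescue. If neither does, spend that time testing partly disabled candidates at barely inhibitory copper doses.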